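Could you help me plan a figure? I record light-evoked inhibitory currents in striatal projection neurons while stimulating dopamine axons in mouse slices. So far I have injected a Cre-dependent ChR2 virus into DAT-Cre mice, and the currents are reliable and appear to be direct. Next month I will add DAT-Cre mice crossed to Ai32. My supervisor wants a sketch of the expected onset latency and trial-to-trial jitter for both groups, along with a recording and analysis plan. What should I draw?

Draw latency longer in the Ai32 group, and draw jitter equally low in both groups, with overlapping points.

It is tempting to raise both, as though a later response must be a less precise one. The reporter allele probably supplies less ChR2, so axons take longer to reach threshold. Under a strong flash, however, they can take about the same extra time on every trial. Adding a constant c to each latency L moves the mean and leaves the spread alone: SD(L + c) = SD(L). Summation across many axons probably smooths the remaining variation.

1. Stimulate both groups identically, using 1 ms wide-field blue flashes at about 5 mW/mm² every 30 seconds. Record at 32–34°C with ionotropic glutamate and GABA-B receptors blocked.
2. Measure L from flash onset to current onset in every sweep. An averaged trace hides the variability.
3. Calculate each cell's mean latency and its jitter, which is the standard deviation of L.
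4. Plot L against sweep number, since drift inflates jitter. Amplitude can run down without affecting timing.
5. Estimate the latency offset from a few pilot cells, and leave its size provisional in your sketch until then.
6. Compare the per-cell means and standard deviations separately, with Mann–Whitney tests and confidence intervals. Keep latencies separate by route even if you pool other properties.
7. Before attributing a delay to an extra synapse, compare it with an established monosynaptic connection also driven through Ai32. Matching latency and low jitter support direct transmission.

If jitter rises or failures appear, vary the light power to test for marginal stimulation, and consider polysynaptic recruitment. The evidence for similar jitter is limited, so your confidence interval may leave room for a small difference. Lower expression is also an inferred explanation, and the prediction may fail with dim light, sparse inputs or another opsin.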